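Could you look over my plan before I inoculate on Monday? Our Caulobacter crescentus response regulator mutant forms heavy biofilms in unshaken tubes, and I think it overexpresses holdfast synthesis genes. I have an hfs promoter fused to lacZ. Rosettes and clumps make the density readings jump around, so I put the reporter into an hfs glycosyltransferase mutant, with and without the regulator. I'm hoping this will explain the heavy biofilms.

Add wild type and the regulator single mutant, both carrying your reporter, and draw your biofilm conclusion from them. Blocking holdfast synthesis could itself change how the promoter responds, giving your current pair an effect that holdfast producers barely show. Evidence for this is sparse, so test it by growing all four together unshaken. Recover and homogenize everything, including attached cells, and normalize all strains to protein if aggregates persist. Compare fold and absolute changes between backgrounds. A response confined to holdfast-deficient cells would not explain your heavy biofilms.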